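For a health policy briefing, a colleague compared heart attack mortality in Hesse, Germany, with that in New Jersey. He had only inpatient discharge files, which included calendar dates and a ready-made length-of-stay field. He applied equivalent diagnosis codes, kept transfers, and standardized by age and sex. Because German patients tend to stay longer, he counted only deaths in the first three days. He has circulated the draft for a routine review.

The main weakness is that the files admit different patients. Someone who dies in the emergency department normally becomes an inpatient case in Germany but may remain an outpatient in the United States. Such omissions can amount to roughly a tenth of American hospital infarction deaths while barely changing the case count. The three-day window probably increases the bias against Hesse, because the missing deaths all fall at its start.

He should confirm the local billing rules and compare the shares of deaths on day zero. He should then restore the 30-day window and calculate deaths over cases, D/N.

Next, he should identify all stays that began and ended on one date, N0, and the deaths among them, D0. Both regions need the calculation (D − D0)/(N − N0), which removes same-day survivors too. He must use the calendar dates, since the ready-made field may round zero up to one.

The briefing should give both ratios, with the same standardization and transfer rules. It should explain that the restricted rates understate mortality and that neither ratio ranks the quality of care.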